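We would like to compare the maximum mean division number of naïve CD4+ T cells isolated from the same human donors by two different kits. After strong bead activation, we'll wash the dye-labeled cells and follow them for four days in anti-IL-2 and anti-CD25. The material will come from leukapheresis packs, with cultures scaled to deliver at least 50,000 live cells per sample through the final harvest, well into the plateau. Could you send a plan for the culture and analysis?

Each division roughly halves a cell's dye, so every harvest gives a series of peaks whose sizes reflect both proliferation and survival. Under IL-2 blockade, deaths reduce the numbers in those peaks as the days pass. When that leaves too few cells to see a plateau, adding 31.6 U/mL IL-2 with the blockers helps strongly activated human naïve cells survive without detectably extending division.

Your samples will contain at least 50,000 live cells into the plateau, which is ample. Blockade alone is a valid way to compare maximum mean division number, and you have no shortage to correct.

1. Process the two preparations from each donor side by side. Activate both for 42 hours, using one anti-CD3/CD28 bead for every cell and IL-2 at 100 U/mL.
2. Remove the beads, wash twice, and seed both preparations at the same density.
3. Add your blockers, using 5 µg/mL of MQ1-17H12 and 1 µg/mL of basiliximab. Keep a few plain-medium wells as well, which can reveal differences that depend on the cells' own IL-2.
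4. Collect a sample on each of the four days. Exclude dead cells, gate the generations, and use counting beads to turn events into absolute numbers.
5. Correct for expansion by dividing the number in generation i by 2^i. Call the result C_i. Without this correction, the families that divided most would dominate your average.
6. Calculate Σ(i × C_i)/ΣC_i for each sample and plot it over time. Plot ΣC_i separately to follow survival.
7. Take the plateau of each division curve as that preparation's maximum mean division number, and compare the two kits within each donor.

Go ahead with the two blockers alone, as you proposed.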